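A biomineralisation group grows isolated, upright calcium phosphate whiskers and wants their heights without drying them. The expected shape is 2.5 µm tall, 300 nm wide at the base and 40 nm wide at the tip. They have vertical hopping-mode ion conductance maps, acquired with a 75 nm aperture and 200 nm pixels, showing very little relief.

Reading peak heights assumes that every surface stops the pipette, but stopping requires enough current blockage to reach the setpoint. Blockage is strongest when a surface faces the aperture. These walls lean α = arctan[(300 − 40)/5000] ≈ 3° from vertical, so their normals lie 87° from the pipette. With the tiny apex easily missed, whole whiskers can vanish.

Approaching at elevation θ reduces that mismatch to θ − α. Therefore, tilt the pipette and hopping axis to about 33° above the substrate, then rotate the data into substrate coordinates. This geometry gives no detection threshold, so test known whiskers first.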